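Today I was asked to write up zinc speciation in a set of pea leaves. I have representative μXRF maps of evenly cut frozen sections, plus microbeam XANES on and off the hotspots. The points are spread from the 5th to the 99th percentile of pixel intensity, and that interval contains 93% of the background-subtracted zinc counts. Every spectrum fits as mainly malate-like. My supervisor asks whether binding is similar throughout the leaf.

Agreement between locations can mislead when even the off-hotspot points are enriched, leaving much of the metal in unmeasured dilute tissue. I would then need bulk XANES to compare with the hotspots. Here, though, my points reach the faint tissue and span the concentrations holding 93% of the zinc, so no large pool has been skipped. I will make the ordinary on-and-off comparison with common standards and calibration. My report will say that binding is broadly uniform and mainly malate-like, a category that can include citrate and hydrated zinc.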